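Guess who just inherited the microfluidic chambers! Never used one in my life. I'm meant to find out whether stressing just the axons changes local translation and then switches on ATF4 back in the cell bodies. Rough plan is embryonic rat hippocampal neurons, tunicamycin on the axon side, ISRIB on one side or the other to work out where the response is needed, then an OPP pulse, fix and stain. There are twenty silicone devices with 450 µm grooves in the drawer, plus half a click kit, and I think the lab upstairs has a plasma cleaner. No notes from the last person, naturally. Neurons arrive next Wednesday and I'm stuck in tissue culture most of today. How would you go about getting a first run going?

Use about eight devices to establish growth, isolation and a response, and save ISRIB for run two. Today, just book the plasma cleaner and check that the kit contains OPP. Plan on fresh ascorbate additive, since it oxidizes.

On Monday, ethanol-clean, dry and plasma-bond the devices to coverslips, then promptly coat with 0.1 mg/mL poly-D-lysine overnight. Wash thoroughly Tuesday and leave in medium. On Wednesday, load about 80,000 neurons in 5 to 10 µL, topping up after 15 minutes. Keep them in a humidified dish, since evaporation kills these cultures, and never empty the channels.

Around day eight to ten, use pairs for vehicle, axonal tunicamycin (2 µg/mL, six hours), somatic tunicamycin as your ATF4 positive control, and anisomycin (40 µM) for OPP background. Keep the untreated side about 50 µL fuller and check isolation with fluorescent dye. Pulse axons with 20 µM OPP for ten minutes, fix, click, then stain for ATF4 and βIII-tubulin.

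If only somatic treatment works, try 18 to 24 hours, then thapsigargin, since tunicamycin needs local glycoprotein synthesis to cause stress.

When you add ISRIB (200 nM), remember that the flow confining tunicamycin carries somatic ISRIB toward the axons. Test the axon-side medium on stressed HEK293 cells for ISRIB activity before trusting that comparison.

ISRIB can also partly restore neuronal translation while barely lowering ATF4, so persistent ATF4 wouldn't rule out either compartment. This varies between cultures, so first check ATF4 and OPP on spare coverslips given tunicamycin alone, with ISRIB, or with the PERK inhibitor GSK2606414 (2 µM). If only GSK2606414 suppresses ATF4, use it for the mapping.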